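A hurried reader takes a milligram of arginine-rich calf histone to be a milligram of histone H3. The label actually describes amino acid content, and the powder can be mostly related proteins that purify together. H3 then receives an inflated dose figure and credit for its neighbours' effects. In general, naming a total after one component exaggerates that component, especially when it is small.

Keep this in mind for the exercise.

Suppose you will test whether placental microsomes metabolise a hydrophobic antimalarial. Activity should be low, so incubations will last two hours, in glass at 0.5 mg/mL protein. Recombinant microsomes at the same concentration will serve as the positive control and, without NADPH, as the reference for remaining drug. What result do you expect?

To solve this, treat the missing drug as the weighed powder and metabolism as its H3. The remainder is drug that goes unrecovered for other reasons. The reference removes only the recombinant preparation's share of that remainder. If placenta's share is larger, it will seem active even when inert. If smaller, real activity may vanish. The histone case cannot tell you which, and neither is established for this drug.

Expect an uninterpretable number. Tamoxifen's non-metabolic loss can vary between microsome preparations by tens of percentage points, even with glass and equal protein, and nobody knows why. A borrowed control could thus yield the entire placental turnover, and permits no preliminary estimate. Incubate placental microsomes themselves with and without NADPH, measure parent at zero and two hours, and divide the final difference by starting parent. Since activity should be low, also measure metabolites against authentic standards, subtracting those found without NADPH.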